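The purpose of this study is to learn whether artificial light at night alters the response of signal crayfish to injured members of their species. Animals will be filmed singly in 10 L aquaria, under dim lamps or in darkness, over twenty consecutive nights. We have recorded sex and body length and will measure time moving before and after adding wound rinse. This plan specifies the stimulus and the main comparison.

**Stimulus.** Killing a donor nightly would take twenty animals and make donor inseparable from night. We will instead collect 100 mL of rinse from each of three donors, representing both sexes, then filter, pool and immediately freeze nightly aliquots and spares at −20°C. Each thawed aliquot will be diluted tenfold and used within 3.5 hours, at 20 mL per aquarium.

**Validation.** Frozen northern crayfish rinse remains effective for around a month, even when diluted, but laboratories disagree about freezing and signal crayfish may differ. A pilot will therefore compare fresh rinse, frozen rinse and water. It will use our intended dilution, since an excessive dose can conceal lost potency. We will adopt frozen stock only if it clearly outperforms water and approaches fresh rinse.

**Analysis.** Food odor will precede both five-minute observations, and animals must move for at least 30 baseline seconds. We will model (after − before)/before by lighting, stimulus and their interaction, blocking by night. Water controls will run nightly, and a narrowing gap between cue and water will flag possible decay.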